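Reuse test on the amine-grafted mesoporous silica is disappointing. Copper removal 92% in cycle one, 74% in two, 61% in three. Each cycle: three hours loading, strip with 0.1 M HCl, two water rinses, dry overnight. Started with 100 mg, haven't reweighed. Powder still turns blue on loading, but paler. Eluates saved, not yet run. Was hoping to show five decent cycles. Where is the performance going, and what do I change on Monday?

My best bet is that the acid leaves your amines protonated. Water rinses won't reverse that, so they bind less copper and acidify the next batch. On Monday, follow the strip with 15 minutes in about 0.05 M sodium bicarbonate, repeating until the wash stays near pH 8, then rinse well. Avoid strong base, which dissolves silica.

Try this on the used powder, but weigh it and run the eluates first to check the other causes:

- You may be losing powder, which is easy with 100 mg, although that alone wouldn't make it paler. Centrifuge in one tared tube throughout, scale the solution volume to the remaining mass, and report mg/g.
- The grafted amines may be hydrolysing off. Suspect this if neutralising doesn't help, and confirm by nitrogen analysis of fresh and used powder. Shorten the loading time and skip drying between cycles to limit the damage.
- Stripping may be incomplete. If the eluates contain much less copper than was loaded, use two or three short strips with fresh acid.

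If uptake recovers, restart the five cycles with 300 to 500 mg of fresh material, holding the loading pH near 5 so that copper hydroxide can't precipitate and inflate removal. If nitrogen is being lost, try stripping with 0.05 M EDTA near pH 6, rinsing thoroughly afterwards.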